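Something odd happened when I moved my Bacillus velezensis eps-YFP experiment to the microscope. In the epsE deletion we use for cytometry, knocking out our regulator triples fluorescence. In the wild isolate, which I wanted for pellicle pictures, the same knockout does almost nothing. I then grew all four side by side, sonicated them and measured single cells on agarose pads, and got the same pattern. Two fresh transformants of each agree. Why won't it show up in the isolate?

My best bet is a real interaction, in which your regulator has a large effect only when EPS synthesis is blocked. The isolate is then the better guide to normal pellicles. Your single-cell comparison and fresh transformants largely exclude clumping artifacts and a bad clone. The mechanism is less certain, so compare absolute YFP across the four strains first, since that helps separate the possibilities.

- If both isolate strains are dim, EPS may feed back to restrain the promoter, or stress from blocked synthesis may help activate it. In B. subtilis, osmotic pressure from polymers can lower matrix expression through KinD. Try adding 5 to 10% PEG or dextran to the epsE pair and see whether the difference shrinks.
- If both are bright, the isolate may already be fully induced. Sample before the pellicle forms, and score the fraction of cells switched on as well as their brightness.
- Either pattern could also reflect something besides EPS. EpsE doubles as a flagellar clutch, and your cytometry stock may carry other mutations.

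The most useful next experiment is to make fresh epsE and epsH deletions in the isolate, each with and without the regulator. If both reveal the increase, EPS loss is responsible. If only epsE does, suspect the clutch, and if neither does, sequence the cytometry strain. Complementing epsE should remove the effect in the first two cases.

Photograph the pellicles anyway, including early times, since the regulator could affect other matrix components. Report the fold change and absolute difference in both backgrounds, with the tripling as specific to the epsE background.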